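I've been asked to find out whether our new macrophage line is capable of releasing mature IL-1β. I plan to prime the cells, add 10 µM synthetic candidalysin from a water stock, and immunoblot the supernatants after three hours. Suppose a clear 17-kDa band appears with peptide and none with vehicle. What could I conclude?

A hydrophobic reagent in water may remain partly solid, weakening the dose and adding a second stimulus. Candidalysin can do this, and engulfed microparticles probably explain the NLRP3 dependence that can follow. Not every lab finds it, so anyone assigning a mechanism should dissolve it in neat DMSO, test around 1 µM and below, and check for particles.

But to mislead me, that effect needs a claim about potency or the trigger, and I'm making neither. Mature IL-1β comes from the cells whether particles or dissolved molecules provoke it. I'll use the water stock as planned, and if the band appears, report that the line can process and release IL-1β.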